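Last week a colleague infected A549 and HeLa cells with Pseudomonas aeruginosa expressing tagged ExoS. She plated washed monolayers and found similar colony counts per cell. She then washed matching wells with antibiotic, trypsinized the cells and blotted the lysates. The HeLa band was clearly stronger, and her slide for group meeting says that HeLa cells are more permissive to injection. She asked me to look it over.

The slide claims too much. Host lines can differ severalfold in uptake of even this mainly extracellular bacterium, and trypsin spares effector that internalized bacteria contain or secrete. Her colony counts pool internal and external bacteria, so they cannot settle this. She should infect matched slides, stain surface bacteria, then fix, permeabilize and stain all bacteria in another color. Those with only the second color are internal. After counting both populations per cell, she should compare their between-line ratios with the band ratio. If ExoS follows uptake, the slide should report more cell-associated ExoS accompanying greater internalization.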